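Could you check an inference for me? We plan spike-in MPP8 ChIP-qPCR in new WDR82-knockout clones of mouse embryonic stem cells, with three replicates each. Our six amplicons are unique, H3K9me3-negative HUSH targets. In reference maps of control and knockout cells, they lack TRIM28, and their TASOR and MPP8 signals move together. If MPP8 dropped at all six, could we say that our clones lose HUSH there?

Uneven recovery is the usual worry, but your spike-in covers that. You are letting one marker speak for a whole complex, which misleads wherever something else carries it. In worms, similarly, a supposedly neuronal promoter can switch on in the ageing gut, so intestinal effects may be credited to neurons.

MPP8's other carrier is the TRIM28 machinery. At LTR elements bound by TRIM28, MPP8 can rise while HUSH leaves, so those sites need the defining subunit, TASOR, measured in every condition. Your sites lack that partner in both genotypes, and the two subunits already agree there. Go ahead with MPP8, and report a reproducible drop as reduced HUSH occupancy at these six loci.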